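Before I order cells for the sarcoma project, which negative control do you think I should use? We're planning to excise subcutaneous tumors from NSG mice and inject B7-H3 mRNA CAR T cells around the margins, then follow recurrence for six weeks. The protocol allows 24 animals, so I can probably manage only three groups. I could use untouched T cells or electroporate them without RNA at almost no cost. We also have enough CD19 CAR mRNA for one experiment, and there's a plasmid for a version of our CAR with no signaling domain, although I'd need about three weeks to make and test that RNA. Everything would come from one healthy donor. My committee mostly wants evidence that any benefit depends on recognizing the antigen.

Use the CD19 CAR. Those cells undergo the same electroporation and carry a signaling receptor and the same donor alloreactivity, so doing better with B7-H3 CAR cells points to antigen recognition. Ideally, the two constructs share their hinge and signaling domains.

I'd randomize after resection into three groups of eight:

1. Vehicle alone establishes the recurrence rate after surgery.
2. CD19 CAR T cells reveal effects independent of B7-H3.
3. B7-H3 CAR T cells, at the same dose and schedule, test the benefit of targeting.

The signaling-deficient CAR still binds B7-H3, so it is worth three weeks only if you need to show that signaling is required. Cells electroporated without RNA are the best fallback if the CD19 RNA fails, while untouched cells control for the least. Both are cheap additions in vitro.

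Before surgery, confirm that the sarcoma is B7-H3-positive and CD19-negative, and use a little RNA to check comparable CAR expression and selective killing. Make sure the remaining CD19 RNA covers every planned dose with about 20% spare. Adding a B7-H3 knockout target to that assay would strengthen your case without using mice.

Eight per group will detect only a large effect, and your best chance is early. mRNA expression lasts days, and locally injected donor T cells can later clear small remnants regardless of the CAR, leaving few recurrences in either CAR arm. Use a luciferase-labeled line, image after resection and every two days through day 8, and make change in log signal between those arms your primary comparison. Your sarcoma may behave differently, so keep measuring twice weekly, with time to recurrence as a secondary endpoint. Consider expanding the cells for about five days before electroporation, since unexpanded cells tend to cause more background clearance and graft-versus-host disease.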